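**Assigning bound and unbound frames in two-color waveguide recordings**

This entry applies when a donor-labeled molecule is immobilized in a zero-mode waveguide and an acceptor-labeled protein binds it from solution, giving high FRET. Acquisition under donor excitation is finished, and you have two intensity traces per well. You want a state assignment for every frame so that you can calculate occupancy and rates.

**Check first:** Does the acceptor wander while the donor holds still? That indicates labeled protein adsorbing to the surface. It raises apparent FRET efficiency and produces false binding. Constant background subtraction, hysteresis and hidden Markov fits to efficiency will not cure it. If acceptor baselines are flat, a midpoint efficiency cutoff is adequate.

**Action:** Classify on **M = A × (D − D0)²**, which becomes large when acceptor intensity A rises and donor intensity D drops together. Correct background and bleed-through first, and mask donor blinks and bleaching. For D0, use the median upper donor plateau of the same molecule. Call frames bound above a threshold chosen separately for each trace, since illumination differs among wells. Try one eighth to one quarter of the bound M level, staying clear of noise.

**Afterward:** Validation of this approach is limited, so verify that acceptor-only excursions remain unbound and that a nonbinding site stays essentially event-free with labeled protein at your working concentration. Do not rely on M if D0 drifts or the donor drop is faint.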